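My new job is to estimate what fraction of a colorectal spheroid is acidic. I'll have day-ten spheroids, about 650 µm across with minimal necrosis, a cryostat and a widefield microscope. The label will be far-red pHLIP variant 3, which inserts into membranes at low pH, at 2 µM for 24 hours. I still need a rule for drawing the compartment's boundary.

The probe comes from outside, so I'm tempted to assume that the middle is starved of it and to boost deep signal accordingly. But this is an endpoint after a long soak. If captured molecules don't leave, the image is a running total, and slow delivery needn't mean a faint result.

Here capture depends on acidity, which should be greatest inside. A depth correction would inflate an already strong center and could lift the weakly labeled layer over my threshold. A plain threshold could count the rim too. Either would overstate the acidic fraction.

I should expect three zones: a moderately bright, nonspecific outer 50 µm, a trough at roughly 50-100 µm, and a much brighter core. Retention of inserted peptide is probably what outweighs the limited penetration. Those depths come from one line, so I'll find my own.

I'll treat parallel spheroids with non-inserting K-pHLIP, wash, fix in 4% paraformaldehyde and cut 5 µm equatorial sections. Then I'll plot background-subtracted intensity in 20 µm bins. If the control carries a different dye, I'll scale its profile to match the probe at the rim and subtract it. The boundary goes where pHLIP climbs out of the trough and the control doesn't follow.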